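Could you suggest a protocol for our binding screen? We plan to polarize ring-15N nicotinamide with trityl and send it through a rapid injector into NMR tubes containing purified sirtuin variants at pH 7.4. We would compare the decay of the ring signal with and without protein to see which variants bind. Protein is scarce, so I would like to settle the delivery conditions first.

Settle the transfer pH before spending any protein. On one DNP system, this nitrogen arrives polarized in water at pH 12–13 but gives nothing after neutral transfer, and neither D2O nor a transfer magnet rescues it. Other labs' findings vary, and your injector may behave differently, so run two protein-free shots from one batch.

For the first, dissolve about 50 mg in 4 mL of 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, at pH 13. At the magnet, mix in about 10 μL of concentrated HCl per 500 μL for about 4 seconds and record at once. Rehearse that dose on unpolarized solution so you don't overshoot. Neutralizing typically sacrifices four fifths of the polarization, sometimes nearly all.

For the second, use neutral medium with identical EDTA, volume, tubing and delay. Measure both final pH values and compare the ring peaks.

If the neutral shot is usable and no weaker, screen that way. If the basic shot is clearly stronger and sufficient for fitting decays, transfer in base and neutralize just before the ligand meets the protein.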